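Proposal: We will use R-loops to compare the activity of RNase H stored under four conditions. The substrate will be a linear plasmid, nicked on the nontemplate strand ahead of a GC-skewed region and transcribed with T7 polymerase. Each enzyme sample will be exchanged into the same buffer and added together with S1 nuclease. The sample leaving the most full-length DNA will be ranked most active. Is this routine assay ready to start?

Review: Storage additives might ordinarily be suspected of affecting S1, but the buffer exchange removes that objection. My concern is that the assay measures removal of one component through the recovery of another. The two come apart whenever the component that should recover has somewhere else to go, as a strand with an unattached end does.

On this substrate, the displaced DNA often lifts away from the nick and pairs with itself, apparently as simple hairpins. It then reanneals slowly, if at all. An inactive enzyme would leave the template sheltered by RNA, whereas an active one would lay it bare. The ranking could be reversed, and the worst storage condition adopted as the best.

Please rank the samples by loss of the S9.6 antibody supershift, which follows the hybrid itself. If the S1 assay is retained, revise its prediction: active RNase H uncovers a template gap of about 100–200 nucleotides and increases cleavage, yielding a discrete fragment that ends at the nick and a smear from the downstream side. Confirm that pattern with fresh RNase H against a tube without it, using an S1 dose that leaves nicked, untranscribed plasmid almost untouched, before testing any stored sample.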